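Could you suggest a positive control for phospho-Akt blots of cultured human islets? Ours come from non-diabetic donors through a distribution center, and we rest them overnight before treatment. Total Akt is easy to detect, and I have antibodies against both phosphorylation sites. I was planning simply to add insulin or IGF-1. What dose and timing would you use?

Your lysates come from tissue that has endured isolation, transport and culture, which may leave mTOR/S6K1 chronically active. The resulting feedback on IRS proteins can keep either hormone from activating Akt, however healthy the donor.

Damp mTOR while you stimulate. Give 100 ng/mL IGF-1 with MSDC-0160 for 90 minutes, trying 10, 20 and 50 µM, and keep the lowest dose that clearly lifts Thr308 and Ser473 phosphorylation relative to total Akt. Findings vary between labs, so run vehicle and each agent separately too. If IGF-1 reliably suffices, use it alone.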